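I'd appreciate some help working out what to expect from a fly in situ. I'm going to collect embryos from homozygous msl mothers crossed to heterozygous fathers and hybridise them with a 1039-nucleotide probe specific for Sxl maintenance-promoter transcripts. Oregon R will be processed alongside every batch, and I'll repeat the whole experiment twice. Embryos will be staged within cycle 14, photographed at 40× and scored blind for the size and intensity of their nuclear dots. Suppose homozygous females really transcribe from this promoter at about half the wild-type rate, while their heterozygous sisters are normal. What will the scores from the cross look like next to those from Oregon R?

The msl genes are autosomal, so half the embryos of each sex will be homozygous and half heterozygous. Homozygous males die much later and will still be present. Nuclear dots mark nascent transcripts at the X-linked Sxl locus, and the maintenance promoter is active in both sexes during cycle 14. Females can therefore be recognised by two dots per nucleus and males by one. Halving transcription should roughly halve the nascent RNA at each locus, giving smaller, fainter dots.

One concern is that uneven hybridisation or staining could make normal embryos look weak. To mimic the predicted result, however, it would have to weaken about half the females from the cross, repeatedly, while sparing Oregon R processed alongside. Ordinary staining variation affects both stocks, and the heterozygous sisters provide normal signals within the same tube. It should broaden the scores without creating a reproducible weak class confined to the cross.

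Another concern is that signal changes as cycle 14 proceeds, and that very faint dots could make a female look male. Comparing matched stages handles the first point. For the second, a 1039-nucleotide probe should still detect half the normal signal once the promoter is well established, and sex can be judged across many nuclei. Visual scores are not linear, so the difference need not read as exactly twofold.

The cross should therefore give a mixture. About half its females, a quarter of all embryos, should have smaller, fainter paired dots, while the other half should resemble stage-matched Oregon R females. The classes will probably overlap, appearing as a broader distribution with a clear excess of low scores, and the underlying mean female signal should be roughly 75% of wild type. Males should be tallied separately. The weak class would fit the expected homozygotes, although assigning an individual embryo's genotype would require a marker.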